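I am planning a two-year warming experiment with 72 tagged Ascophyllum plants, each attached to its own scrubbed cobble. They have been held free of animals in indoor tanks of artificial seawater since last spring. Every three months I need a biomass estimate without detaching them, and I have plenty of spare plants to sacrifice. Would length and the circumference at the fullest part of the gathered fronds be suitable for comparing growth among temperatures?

Yes, use length times maximum circumference squared.

The thing to ask before following tagged plants this way is whether mussels can settle on them. On a shore, or in tanks fed raw seawater, their threads can knit the fronds together, so that you either measure shells or tear the plant. You would then move the tape down to 2–3 cm above the holdfast. Animal-free plants in artificial seawater have no source of mussel larvae, so your fronds should keep separating freely and you can keep the more precise predictor.

At each census, record holdfast-to-tip length (L), gently bundle the fronds and read their greatest circumference (C) at a consistent tension. Do the same for spares covering the expected size range, then detach, blot and weigh those. Regress ln(mass) on ln(L × C²), and apply a bias correction when converting predictions back to grams.

Grow some spares at each temperature so you can check whether warming shifts the calibration. Finally, compare growth trajectories with the tank as the unit of replication.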